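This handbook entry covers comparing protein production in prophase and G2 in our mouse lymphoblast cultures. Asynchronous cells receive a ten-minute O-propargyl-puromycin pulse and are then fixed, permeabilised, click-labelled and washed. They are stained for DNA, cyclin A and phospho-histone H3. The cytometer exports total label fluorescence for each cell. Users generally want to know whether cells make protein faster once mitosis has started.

Use the standard fluorescence ratio. Mitotic swelling can mislead when biosynthesis is inferred from a live cell's mass gain, because incoming solutes are weighed too. Here the readout is total label incorporated into nascent protein in fixed, washed cells. Water and ions add nothing to it, so no swelling inhibitor is needed.

1. Gate single cells with replicated DNA, because doublets would inflate the signal.
2. Define prophase as positive for both cyclin A and phospho-histone H3, since cyclin A is lost later in mitosis. Define G2 as positive for cyclin A and negative for phospho-histone H3.
3. Subtract the background measured in matching gates from an unpulsed sample, because nonspecific fluorescence distorts ratios.
4. Divide the prophase mean by the G2 mean from the same tube, which cancels staining differences between samples.
5. Repeat with independent cultures and report the ratio with its uncertainty. Collect more events if prophase cells are scarce, since mitotic arrest suppresses growth.

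A ratio reliably above one indicates faster protein synthesis per cell in prophase.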